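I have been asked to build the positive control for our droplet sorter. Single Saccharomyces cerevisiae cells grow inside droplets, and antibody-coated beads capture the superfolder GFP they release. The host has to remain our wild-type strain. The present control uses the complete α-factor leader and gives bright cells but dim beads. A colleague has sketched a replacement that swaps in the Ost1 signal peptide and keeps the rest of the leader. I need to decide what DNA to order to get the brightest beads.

The beads see only what leaves the cell, so I should ask what each piece of the leader contributes to that. The α-factor signal works after translation, which lets this GFP fold in the cytosol and get stranded. The pro region helps mainly by rescuing ER entry. Ost1 sends the chain in during translation, so that rescue becomes unnecessary.

Could I keep the pro region anyway? It speeds ER exit through Erv29, but that adds no yield here. Worse, the hybrid loses more GFP to the vacuole through Vps10, for unknown reasons. It works well in Pichia, but in our host it might cost roughly threefold, although that size is only inferred.

So I will order Ost1 joined directly to mature GFP, with signal peptidase cleavage preserved and no pro region, Kex2 site or spacer. That is the decision that matters most.

Results differ between labs, and the mechanism rests on one reporter, so I will also build the sketch. I will integrate all three designs in single copy under our intended promoter, immunoblot medium and cells, and check product size for complete cleavage.

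Before adding anything else, I will image the cells. A glowing cytosol means failed entry, and signal inside FM 4-64-stained vacuoles means diversion. A visible ER would not persuade me to restore the pro region, since such cells can still secrete more.

Our host is fixed. If that rule changes and I see vacuolar GFP, I will remove Vps10 domain 1 and confirm that carboxypeptidase Y stays inside. An F-fold gain would mean that about 1 − 1/F had been lost, assuming equal synthesis.

If someone later wants a red control, I will compare all three leaders again for yield and processing, because even fluorescent proteins can rank them differently.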